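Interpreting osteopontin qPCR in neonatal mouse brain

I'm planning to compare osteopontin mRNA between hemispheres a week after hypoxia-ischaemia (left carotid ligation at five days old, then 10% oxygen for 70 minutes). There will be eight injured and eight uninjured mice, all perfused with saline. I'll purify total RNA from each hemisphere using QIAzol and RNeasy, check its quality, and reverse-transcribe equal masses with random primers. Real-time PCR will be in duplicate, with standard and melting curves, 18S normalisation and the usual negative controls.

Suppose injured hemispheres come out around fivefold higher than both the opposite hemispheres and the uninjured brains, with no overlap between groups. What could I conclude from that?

Let's follow the transcript from the tissue to the final ratio. We start with a hemisphere that, a week after injury, has lost neurons and gained activated microglia, macrophages and reactive astrocytes. Perfusion removes most circulating cells but leaves those that have entered the tissue. Homogenising then pools everything, so more RNA per cell and more expressing cells look alike. That limits the interpretation, although either is a real increase in the tissue.

Next we extract. QIAzol deals well with lipid, the column retains both osteopontin mRNA and 18S, and what it mainly loses is small RNA we aren't measuring. The quality check covers degradation, random primers copy both targets, and the negative controls and curves cover contaminating DNA, wrong products and efficiency. Nothing here should favour the injured side fivefold.

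Then we divide by 18S, so we should ask whether injury has moved the denominator. To create this result, 18S would have to fall to a fifth per unit of RNA, about 2.3 cycles. But we load equal masses, and most of that mass is ribosomal RNA, so 18S is nearly fixed by design. Ribosomes per cell may change, and the injured hemisphere may yield less RNA overall, but a plausible loss of tens of percent couldn't explain fivefold. Similar raw 18S Ct values would confirm the reference is stable. Agreement between the opposite hemispheres and uninjured brains also shows that the comparison side hasn't simply fallen.

We can conclude that osteopontin mRNA is about fivefold more abundant, relative to total RNA, in the injured hemisphere at seven days, and that this accompanies the local injury rather than hypoxia alone. Activated microglia and macrophages are the likeliest source, which in situ hybridisation with cell markers could establish. The result doesn't yet tell us whether protein rises or whether osteopontin helps or harms.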